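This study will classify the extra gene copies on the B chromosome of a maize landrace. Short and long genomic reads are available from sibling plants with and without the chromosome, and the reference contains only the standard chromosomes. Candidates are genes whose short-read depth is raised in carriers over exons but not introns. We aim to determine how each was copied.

Labeling every candidate a retrocopy would misclassify any complete duplicates whose introns have diverged beyond short-read alignment. We will therefore compare carrier and noncarrier long reads using a genomic aligner. Excess depth across the gene, with many more variants in introns than exons, will indicate complete duplication. Because that alignment can miss true retrocopies, we will separately realign candidate reads, including clipped and unmapped ones, with splice-aware GMAP. Retrocopy calls will require directly joined exons. Candidates lacking either kind of evidence will be reported as amplified exons of unknown structure.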